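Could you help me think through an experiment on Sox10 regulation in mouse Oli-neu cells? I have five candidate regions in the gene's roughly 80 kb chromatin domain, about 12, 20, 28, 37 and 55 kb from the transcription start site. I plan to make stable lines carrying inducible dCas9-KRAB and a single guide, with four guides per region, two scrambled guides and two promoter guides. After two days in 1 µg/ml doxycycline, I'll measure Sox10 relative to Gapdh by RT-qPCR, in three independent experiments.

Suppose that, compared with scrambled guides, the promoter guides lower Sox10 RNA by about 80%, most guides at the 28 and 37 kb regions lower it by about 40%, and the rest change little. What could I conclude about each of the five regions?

Enhancer mapping with dCas9-KRAB was established largely in immortalised, dividing cell lines. It relies on a stable cell state, accessible target sites, an RNA that turns over during the experiment, and enough distance between target and promoter for repression to stay local. Oli-neu cells are reasonably similar material, and the 80% reduction with promoter guides shows that induction and RNA turnover are adequate within two days.

One concern is that repressive chromatin could spread from a candidate to the promoter, lowering Sox10 whether or not the candidate is an enhancer. However, strong KRAB repression after brief induction usually extends roughly one to a few kilobases, whereas here it would have to cross 28 to 37 kb. Spreading should also favour nearer sites, yet the 12 and 20 kb regions do little. That comparison is strongest if they lie on the same side of the gene, but distance alone makes spreading unlikely. The 9 kb between the two positive regions likewise favours separate elements.

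The negative results are less informative. Developmental genes such as Sox10 often have overlapping or tissue-specific enhancers, and successful promoter guides do not prove that distal guides silenced their targets. Four guides per region make complete technical failure less likely, but redundancy could still hide a contribution.

The regions at 28 and 37 kb can therefore be read as likely enhancers, each needed for full Sox10 expression in Oli-neu cells under these conditions. Agreement among guides makes off-target effects implausible, although the two 40% reductions need not be additive or reflect direct promoter contact. The regions at 12, 20 and 55 kb show no detectable contribution in this assay, which leaves open redundant roles or activity in other cell states.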